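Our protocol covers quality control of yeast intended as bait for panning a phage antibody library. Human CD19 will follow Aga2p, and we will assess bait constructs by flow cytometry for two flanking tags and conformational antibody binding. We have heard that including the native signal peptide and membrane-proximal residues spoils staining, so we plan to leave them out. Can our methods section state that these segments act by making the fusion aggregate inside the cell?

No, intracellular aggregation is only a candidate explanation, and surface staining cannot distinguish it from delivery lost through membrane association or cleavage. We can state firmly that retaining the segments greatly reduces both tag signals and all but removes conformational binding, and add that folding likely suffers along with display. We will compare baits with and without each segment over three independent inductions, scoring all three signals. We will report the effect without assigning it to aggregation and advance the best bait, expected to be P20 to P278, stabilizing it before panning if binding remains weak.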